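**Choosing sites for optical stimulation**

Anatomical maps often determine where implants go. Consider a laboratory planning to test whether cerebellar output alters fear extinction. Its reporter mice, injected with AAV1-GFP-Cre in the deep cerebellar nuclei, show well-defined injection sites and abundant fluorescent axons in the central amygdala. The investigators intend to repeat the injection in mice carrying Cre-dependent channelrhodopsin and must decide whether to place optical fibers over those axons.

Implanting wherever a well-placed injection yields axons risks stimulating the wrong pathway. Virus can reach and infect amygdala-projecting parabrachial neurons from an apparently confined site, probably through the superior cerebellar peduncle. Any behavioral effect could then be wholly parabrachial.

First photograph the full ipsilateral parabrachial nucleus, injection center and ventrolateral thalamus without changing settings. Parabrachial GFP matching the center suggests infection; thalamus-like faintness suggests transfer. Exclude animals with substantial infection or dense amygdala fibers. Because these criteria rest on sparse evidence, verify the projection retrogradely before implanting.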